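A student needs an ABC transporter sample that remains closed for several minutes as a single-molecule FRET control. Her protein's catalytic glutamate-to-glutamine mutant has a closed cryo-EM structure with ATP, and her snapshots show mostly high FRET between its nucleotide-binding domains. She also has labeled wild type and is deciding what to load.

**Do her data establish lasting closure?**

No. Structures and snapshots show abundance, and a mostly closed population can reopen repeatedly.

**Must blocking hydrolysis lengthen closure?**

No, because closure can simply reverse. Mutant TmrAB holds for tens of minutes, but bovine MRP1 opens after roughly 30 seconds whether mutated or not.

**How should she choose?**

She should measure closed occupancy and bleaching-corrected dwell times in long recordings of mutant, vanadate-trapped wild type and untrapped wild type. Vanadate sometimes leaves most molecules open. A suitable trap gives plentiful closures that clearly outlast untrapped ones and cover her recording.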